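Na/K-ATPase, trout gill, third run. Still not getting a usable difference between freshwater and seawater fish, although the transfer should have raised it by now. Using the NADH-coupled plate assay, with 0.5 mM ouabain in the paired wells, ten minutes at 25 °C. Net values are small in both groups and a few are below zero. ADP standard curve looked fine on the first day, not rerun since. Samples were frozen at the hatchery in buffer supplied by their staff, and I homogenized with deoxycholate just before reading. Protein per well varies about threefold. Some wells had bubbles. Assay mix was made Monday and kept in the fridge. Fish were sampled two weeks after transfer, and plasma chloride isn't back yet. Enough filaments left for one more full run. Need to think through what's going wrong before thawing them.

My best bet is Monday's mix, since fading NADH or coupling enzymes would flatten both groups. Before thawing anything, I'll compare it with fresh mix using ADP standards, which should give a full drop within a few minutes.

- If the old mix fails, I'll make it fresh on the day.
- If both pass, I'll suspect the samples and ask whether the hatchery used sucrose-EDTA-imidazole buffer and stored them at -80 °C. Fresh spare gill will test my salts, ouabain and 0.1% deoxycholate.
- Negative values probably reflect bubbles and noise, so I'll inspect the old traces, reverse pipette, and load triplicates near 10 µg protein within 30 minutes of homogenizing.

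I'll thaw only once that control shows clear ouabain inhibition and chloride is back. High chloride would suggest the fish never acclimated.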